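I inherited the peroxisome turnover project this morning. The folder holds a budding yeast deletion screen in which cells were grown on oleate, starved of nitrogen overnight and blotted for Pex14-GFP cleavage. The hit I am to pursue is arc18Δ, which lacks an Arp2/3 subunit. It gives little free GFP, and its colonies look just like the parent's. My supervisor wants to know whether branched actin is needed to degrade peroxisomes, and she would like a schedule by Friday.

Normally I would remake the deletion and repeat the overnight blot, but that assumes the remake will be as fit as the library copy. Why would a cell missing part of Arp2/3 look like its parent? It may have picked up a suppressor during passaging that repaired growth and left the turnover defect. Then even a remake in the same background would be sick. If it dies overnight, I can't interpret weak cleavage, however much culture I harvest.

So I'll budget for an acute, short experiment from the outset. I still need fresh knockouts to spot beside the parent and library copy at 25 and 37 °C. If only mine fail in the heat, I'll trust mine, though suppression will remain an inference. I'll also stain for dead cells at three hours and the next morning before fixing the window. Severe actin-patch defects are poorly tolerated in long rapamycin treatments, but starvation could differ. Good survival would let me keep the original endpoint.

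Otherwise, I'll give wild-type cells 250 µM CK-666 for 90 minutes before induction, keep it present, and confirm that actin patches are disrupted. An auxin-inducible degron, with 250 µM auxin for the same period, is my backup. I need vehicle controls, plus auxin-treated cells lacking the degron if I go that way.

The inhibitor could also kill by morning, so the readout has to move forward. For ER-phagy I would add 200 ng/mL rapamycin and score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Here I'll try those times with starvation and a peroxisome marker, first checking that overlap rises in controls.

That only tests recruitment. For actual degradation I'll try a milder mutant such as myo5Δ, calculating free GFP/(free GFP + fused GFP) relative to wild type. Last comes Pho8Δ60 activity, because I can't call the defect selective unless bulk autophagy works.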